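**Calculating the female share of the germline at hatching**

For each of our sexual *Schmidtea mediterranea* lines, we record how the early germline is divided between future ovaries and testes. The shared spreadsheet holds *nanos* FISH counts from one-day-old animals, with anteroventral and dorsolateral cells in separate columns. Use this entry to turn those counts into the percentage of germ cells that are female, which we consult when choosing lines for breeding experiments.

1. Co-stain age-matched animals from each line for *nanos* and *piwi-1*, because roughly 60% of anteroventral *nanos* cells lack *piwi-1* and are probably somatic. Avoid substituting *klf4l*, which overlooks nearly half the female germ cells.
2. Multiply anteroventral counts by that region's double-positive fraction to obtain F, removing the roughly 2.5-fold excess. Without co-staining, use 0.4 and flag the estimate, since evidence for it is limited.
3. Keep dorsolateral counts, M, unchanged, because those cells express both genes.
4. Report 100 × F/(F + M), since raw counts exaggerate the female share.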